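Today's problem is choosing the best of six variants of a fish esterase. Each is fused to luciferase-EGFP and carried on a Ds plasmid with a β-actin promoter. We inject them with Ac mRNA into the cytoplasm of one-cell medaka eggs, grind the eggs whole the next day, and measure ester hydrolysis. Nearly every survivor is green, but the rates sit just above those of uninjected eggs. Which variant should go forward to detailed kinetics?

You can't choose while background dominates, so first make more enzyme. Change two things together: switch to the ef1αA promoter, and inject into the yolk.

You learned to aim for the cytoplasm because little passes from medaka yolk into the embryo. But we grind up everything, so protein made outside the embryo counts. In cytoplasm, ef1αA, β-actin and capped mRNA perform about equally. In yolk, ef1αA gives roughly three and a half times as much, while the others gain little or lose. Either change alone would disappoint you.

Deliver 2–4 nL of 10 ng/µL Ds plasmid with 100 ng/µL Ac mRNA at the one-cell stage. Inject a quarter more eggs to cover the extra deaths. After one day at 28°C, homogenize 40 fluorescent eggs, yolk included, in 50 µL of buffer, and clear the lysate.

The evidence comes from one reporter in one strain, so try one variant at both sites first. Then, for each variant, subtract the uninjected rate and divide by luciferase activity from the same lysate. Choose on that ratio.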